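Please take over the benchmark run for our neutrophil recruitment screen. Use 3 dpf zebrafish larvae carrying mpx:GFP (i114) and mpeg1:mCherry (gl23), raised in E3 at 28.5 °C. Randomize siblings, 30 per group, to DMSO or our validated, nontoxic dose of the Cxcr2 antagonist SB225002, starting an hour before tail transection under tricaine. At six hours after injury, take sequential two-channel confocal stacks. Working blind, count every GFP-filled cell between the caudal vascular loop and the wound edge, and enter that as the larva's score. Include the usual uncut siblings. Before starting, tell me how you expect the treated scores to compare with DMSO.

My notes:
I need to give a direction before cutting anything. Wounded tail tissue releases Cxcl8, and Cxcr2 helps mobilize neutrophils from the caudal hematopoietic tissue, so blocking it should mean fewer arrivals. An hour of pretreatment should get a small, lipophilic compound into these larvae, and the dose is validated and nontoxic, so I have no reason to suspect poor exposure or sick fish.

Could the green count hide a real reduction? Macrophages will be plentiful at the wound by six hours, and they can swallow neutrophil material or show faint green signal. But engulfed GFP generally sits in discrete compartments and fades with acidification, whereas i114 neutrophils are bright throughout. I'm counting filled cells, macrophages have their own red label, and sequential stacks limit bleed-through and separate overlapping cells. A few misassignments wouldn't erase the difference.

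Timing gives me more pause. Cxcr2 also contributes to neutrophils dispersing from a wound, and Cxcr1 and other attractants can still bring them in. If treated cells arrived and then lingered, the scores could converge or even reverse. At six hours after transection, though, control numbers should be around their peak, with most resolution still ahead. The drug is present before injury, so its effect on arrivals has the whole period to accumulate. Retention might narrow the gap, but I doubt it would overturn it this early.

The counting region lies beyond the vascular loop, so it excludes the main pool of cells that never left the hematopoietic tissue. Uncut siblings will show the small resident background. Cuts and neutrophil totals will vary, but thirty randomized larvae per group, scored blind, should resolve a moderate effect.

I'll report that I expect lower scores with SB225002 than with DMSO, with overlapping individual values and a treated average still above the uncut baseline, since peroxide and leukotriene signalling remain available. I'm fairly confident about the direction, less so about the size, and I'll run the benchmark as written.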